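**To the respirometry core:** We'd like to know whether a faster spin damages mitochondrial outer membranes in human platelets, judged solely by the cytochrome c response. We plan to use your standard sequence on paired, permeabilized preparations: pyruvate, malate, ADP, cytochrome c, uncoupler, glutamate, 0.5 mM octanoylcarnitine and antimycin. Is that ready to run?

**Reply:** With any cumulative sequence, we check whether something meant to feed the reaction might slow it, since every reading downstream would then be low. This one contains such a step. Octanoylcarnitine can decrease uncoupled flux in platelets on these substrates, by an unknown mechanism, and someone quoting the ensuing plateau could underestimate electron transfer capacity.

You may well see that dip. However, both of your readings are complete before octanoylcarnitine enters the chamber, so it cannot change your answer.

Please go ahead with the standard sequence. We'll record steady ADP-stimulated flux just before and after cytochrome c, and compare the fractional increase within each pair. A consistently larger increase after the faster spin would point to outer membrane damage.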